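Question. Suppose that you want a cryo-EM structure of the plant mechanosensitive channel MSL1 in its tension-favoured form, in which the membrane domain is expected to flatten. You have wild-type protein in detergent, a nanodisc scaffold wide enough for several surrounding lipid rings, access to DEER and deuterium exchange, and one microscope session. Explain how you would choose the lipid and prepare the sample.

Model answer. The task is to steer a conformation using a piece of membrane whose area is set from outside. An unconstrained bilayer settles at its own spacing and thickness. A fenced one may be unable to, so tabulated dimensions can select the wrong lipid.

Here the fence is the scaffold, and matching a short lipid to the flattened protein might yield only another resting structure. The precedent is E. coli MscL, which expands in discs of long, saturated DSPC but stays shut with thinner DMPC or DOPC. Too few lipids sharing the available area might explain this. Neither that mechanism nor its extension to MSL1 is established.

I would therefore try high-melting DSPC alongside a DOPC control in the same scaffold. I would assemble for 40 minutes at room temperature, roughly 30 degrees below DSPC's transition, and remove detergent overnight at 4 °C, adjusting the lipid ratio for this larger channel and disc. Before imaging, I would label a tolerant site on a moving helix and compare DEER distributions with a closed-state simulation. A useful condition should diverge more than the control in repeated preparations. I would seek independent support from deuterium exchange, then image that sample and classify initially without symmetry.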